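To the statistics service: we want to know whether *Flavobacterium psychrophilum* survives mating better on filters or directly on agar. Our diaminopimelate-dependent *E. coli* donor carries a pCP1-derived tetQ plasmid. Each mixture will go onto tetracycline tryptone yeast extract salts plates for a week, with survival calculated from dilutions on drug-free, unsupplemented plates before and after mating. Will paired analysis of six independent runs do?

Donors might seem likely to inflate your counts, but they cannot grow without their supplement.

I also checked for a selective count being read as a count of altered cells, which goes wrong if unaltered ones break through. Your tetracycline plates may well show this: for unknown reasons, hundreds of recipient colonies can appear by days 6–7 even with a plasmid-free donor. Such counts cannot demonstrate transfer, for which gentamicin selection gives clean results in 3–4 days.

However, no number from the tetracycline plates enters your survival calculation, so their background cannot change your answer. Keep the design. Calculate log survival for each surface, and report the mean paired difference with its confidence interval.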